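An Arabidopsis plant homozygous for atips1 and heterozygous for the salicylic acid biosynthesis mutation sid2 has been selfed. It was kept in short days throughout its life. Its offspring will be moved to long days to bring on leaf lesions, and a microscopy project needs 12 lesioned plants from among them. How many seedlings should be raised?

Most people would call sid2 recessive, expect three quarters to form lesions, and raise about 16. That would yield only about four.

Start from the gametes. Half carry sid2, so offspring inherit zero, one or two mutant copies with probabilities 1/4, 1/2 and 1/4. If these classes form lesions at frequencies a, b and c, the lesioned fraction is

p = a/4 + b/2 + c/4.

The heterozygotes weigh most, and their behaviour depends on the trait and background. In atips1, one defective SID2 copy prevents lesions. Thus a = 1, b = c = 0 and p = 0.25.

Among N seedlings, the lesioned count is binomial, with mean Np and standard deviation √(Np(1−p)). For roughly 97.5% confidence, require

Np − 2√(Np(1−p)) ≥ 12.

Eighty seedlings suffice, with extra seed to cover germination. It also follows that only (1/4)/(3/4), or one third, of clean plants are double homozygotes.

The evidence for b = 0 covers one allele combination, so check it by inducing genotyped heterozygotes beside atips1 controls of the same age.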